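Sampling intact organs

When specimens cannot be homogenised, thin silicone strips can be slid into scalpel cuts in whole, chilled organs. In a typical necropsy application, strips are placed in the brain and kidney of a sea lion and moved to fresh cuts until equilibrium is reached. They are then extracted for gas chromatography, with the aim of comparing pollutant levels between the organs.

Each extract contains pollutant from both the silicone and the lipid it absorbed, so amount divided by strip mass reads high. Uptake can vary twofold or more between organs without tracking fat content: brain may give half the gain of leaner kidney. Evidence is sparse, so measure every strip, alongside blanks.

Record its dry starting mass, m. Before extraction, wipe, rinse, dry and reweigh it to obtain its fractional gain, f. The polymer concentration is A/[m(1 + Kf)], where A is the blank-corrected amount and K is the lipid/silicone partition coefficient, roughly 23 if unknown.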